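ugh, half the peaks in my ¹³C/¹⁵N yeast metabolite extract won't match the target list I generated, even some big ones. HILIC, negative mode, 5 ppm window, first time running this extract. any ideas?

My first suspect is the list. Check glutamate, whose fully labeled [M-H]⁻ should be 152.0597. If your list disagrees, add 1.003355 per carbon and 0.997035 per nitrogen separately, since one shared shift misplaces nitrogen compounds. If the list is right but the peak is off, recalibrate.

If both agree, half unmatched is normal. Many big peaks are background, in-source fragments or adducts, and acetate or formate from the mobile phase stays unlabeled. Peaks about 1.003 or 0.997 below a target indicate incomplete labeling, while unlabeled medium supplements can leave whole metabolites light.

Next, run a blank and an unlabeled extract alongside it. Real metabolites coelute with a shifted light partner, while background stays at the same mass. If your expected amino acids and nucleotides match, carry on.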